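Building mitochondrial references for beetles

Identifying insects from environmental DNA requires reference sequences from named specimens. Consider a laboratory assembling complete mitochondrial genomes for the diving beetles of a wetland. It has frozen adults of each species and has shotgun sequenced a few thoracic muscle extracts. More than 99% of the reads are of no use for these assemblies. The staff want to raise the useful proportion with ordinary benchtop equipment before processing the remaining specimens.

Differential centrifugation can do this, provided the correct pellet is kept. The classical scheme holds that nuclei sediment by 1,000 × g and that the next pellet is mitochondrial. Insect muscle need not comply. In moth thorax, so much nuclear DNA passes the first spin that a 6,000 × g pellet has no advantage over the starting tissue. The enriched material remains above it. A middle spin should therefore serve to remove contamination, which would probably otherwise accompany the mitochondria at top speed.

Begin by Dounce-homogenizing the muscle in 1 mL of ice-cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl (pH 7.8), and put a sample aside. Then perform three 10-minute spins at 4 °C, carrying the supernatant forward each time.

| Force | Pellet | Use |
|---|---|---|
| 1,000 × g | Cuticle and debris | Discard it. |
| About 6,000 × g | Nuclear material | Assay it only. |
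| 13,000 × g | Enriched mitochondria | Extract and sequence it. |

The middle force must be established for each species, because the supporting evidence is confined to one moth. Divide cleared homogenate into four portions, spin them at 2,000, 4,000, 6,000 and 8,000 × g, and take each supernatant to 13,000 × g. Gentle spins tend to separate poorly, whereas hard ones sediment both components.

Measure a mitochondrial gene and a single-copy nuclear gene by qPCR in both pellets and the reserved sample. For each, ΔCt is the nuclear Ct minus the mitochondrial Ct. Enrichment follows as E = 2^(ΔCt of fraction − ΔCt of homogenate). Select the force whose last pellet has the greatest E while still supplying a library.

If untreated tissue gives a mitochondrial read fraction p, the preparation should give roughly Ep/(1 − p + Ep). Verify this with shallow sequencing before pooling. Even a good preparation may yield only about a quarter mitochondrial reads.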